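A spectroscopist timing an electron's hops between two sites would naturally assume that the one-site molecule supplies the right spectral line width. Yet hopping averages away some of that width, so fixing it may inflate the fitted rate. A constant carried into new circumstances can pass its error to the remaining parameters.

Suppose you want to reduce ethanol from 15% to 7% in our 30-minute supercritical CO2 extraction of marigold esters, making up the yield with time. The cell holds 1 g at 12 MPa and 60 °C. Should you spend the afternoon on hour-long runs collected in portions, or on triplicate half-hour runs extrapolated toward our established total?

The established total would be your borrowed line width. If it is too large, the fit reads missing product as slow product and overstates what time will recover, however well the triplicates agree.

Choose the longer runs. A weaker fluid can stall at a lower yield, perhaps because the matrix retains solute, or it can nearly catch up. Experience differs between laboratories, so test your material.

1. Collect timed fractions for at least 60 minutes at both ethanol levels.
2. Plot cumulative yield against solvent used, both per gram, without normalizing to endpoints.
3. Fit each condition's own plateau and rate.
4. Judge extra time from the 7% curve, allowing about 10% more for doubling if it has flattened, and the measured gain otherwise.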